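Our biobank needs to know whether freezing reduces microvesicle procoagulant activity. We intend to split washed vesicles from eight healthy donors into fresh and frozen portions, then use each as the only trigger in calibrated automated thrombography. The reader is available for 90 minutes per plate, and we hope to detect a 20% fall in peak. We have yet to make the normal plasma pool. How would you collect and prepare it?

Start from the fact that you are seeking a decline in something already feeble. A system that actively suppresses small stimuli gives its worst measurements at the low end, exactly where any loss will take you.

In plasma, tissue factor pathway inhibitor (TFPI) does that suppressing. Healthy vesicles often produce curves that are still unfinished at 90 minutes, with widely scattered duplicates. Unfinished curves also overstate the peak, since they miss the alpha-2-macroglobulin correction. Real freezing damage could disappear into that noise and bias.

Leave out corn trypsin inhibitor and phospholipid, but don't stop there, because TFPI must be blocked as well. Bleed your pool donors into low-contact-activation citrate tubes, discarding the first, so that collection adds little trigger of its own. Spin at 2,000 g for 15 minutes, pool, spin again and store at −80°C. Before each run, give thawed plasma 15 minutes at 37°C with inhibitory anti-TFPI antibodies. Begin at 100 µg/mL, and settle on a dose at which your weakest portions finish and vesicle-free wells stay flat throughout.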